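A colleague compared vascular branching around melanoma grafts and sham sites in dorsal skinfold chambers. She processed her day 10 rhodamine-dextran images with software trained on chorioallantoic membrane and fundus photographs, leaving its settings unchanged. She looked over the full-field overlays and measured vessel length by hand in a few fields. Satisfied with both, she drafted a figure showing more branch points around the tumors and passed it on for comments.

The figure needs one more check, because neither of hers tests junction counts. Software transferred to these images can turn a very thick vessel into a lattice and mark one junction several times. The false links are short and easy to overlook, so length can agree even when branching is overstated about tenfold. If the tumors have wider vessels, width alone might produce her result.

She should choose the widest-vessel regions from tumor and sham images, with a fine-vessel region for comparison. One rater, following a fixed rule about capillaries, should mark forks on the raw images. She should then zoom in on the overlays, expecting a single line along each lumen and a single marker at each real fork. False internal junctions, duplicates, artifacts and misses each need their own tally, and each group needs its automated/manual ratio.

If false junctions are common or concentrated around tumors, she should count manually, retrain, or report length once it is validated in both groups. The size of this error is poorly established, so dividing by ten would be unjustified.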